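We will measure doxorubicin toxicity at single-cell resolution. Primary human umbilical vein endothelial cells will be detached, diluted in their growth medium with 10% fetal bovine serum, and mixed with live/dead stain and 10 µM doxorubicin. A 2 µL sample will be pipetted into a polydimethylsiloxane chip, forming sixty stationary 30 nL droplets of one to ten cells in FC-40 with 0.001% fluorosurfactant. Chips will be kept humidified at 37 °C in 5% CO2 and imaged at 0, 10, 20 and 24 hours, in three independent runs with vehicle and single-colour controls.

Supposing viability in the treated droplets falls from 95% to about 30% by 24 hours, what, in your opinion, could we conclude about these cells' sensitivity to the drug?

The fall to 30% would not, by itself, establish these cells' sensitivity to doxorubicin. Primary endothelial cells depend strongly on attachment, and an oil-bounded droplet offers no matrix. Detachment-induced apoptosis develops over hours and can kill a large fraction within a day, even in serum, so the vehicle droplets will probably lose substantial viability too.

Compare treated and vehicle droplets at each time point, matching cell numbers because clustering may be protective. Only the excess death is attributable to the drug, and even that describes cells already stressed by suspension. To measure their normal sensitivity, provide matrix-coated beads or an adhesive gel, and run an attached culture alongside.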